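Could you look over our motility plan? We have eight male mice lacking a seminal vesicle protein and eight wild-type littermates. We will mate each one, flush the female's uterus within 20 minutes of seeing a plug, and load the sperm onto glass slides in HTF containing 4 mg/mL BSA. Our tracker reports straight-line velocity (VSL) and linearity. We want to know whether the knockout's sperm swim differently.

Sort out the chamber surface first. Expect roughly three quarters of fresh ejaculated mouse sperm to stick to glass by their heads, despite BSA. Their tails keep beating, so the tracker may count them as slow swimmers. If your knockout alters stickiness, you could report a swimming phenotype that does not exist.

Dip warm, clean slides and coverslips in molten 0.5–1% agarose in water, drain them and let them dry. Assemble them with coated faces inward and 100 µm spacers, rehydrate with medium at 37°C, and drain the excess.

This coating is only a starting point, so split a fresh uterine flush between coated and bare chambers. Watch for fixed heads with beating tails, counting intermittent attachment too. Accept the coating if about 10% or fewer of the motile cells attach and beating stays vigorous. Otherwise, check for gaps or try poly-HEMA. Epididymal sperm cannot validate it, because they rarely stick anyway.

Film at a short, fixed delay, calculate kinematics from unattached tracks, and report each male's attached fraction. If that differs by genotype, check whether including attached tracks changes your conclusion.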